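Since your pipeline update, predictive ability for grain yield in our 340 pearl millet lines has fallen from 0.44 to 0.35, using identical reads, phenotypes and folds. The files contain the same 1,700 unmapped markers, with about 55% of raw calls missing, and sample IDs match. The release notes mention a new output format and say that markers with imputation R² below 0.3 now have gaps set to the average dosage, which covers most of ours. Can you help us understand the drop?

The new R² rule is the most likely cause. With 55% of calls missing and most markers below the threshold, a large share of your genotype matrix is now just marker averages. Imputation R² only measures how well individual calls are recovered. Even near zero, imputations may carry useful information about relatedness when summed over many markers, and the rule discards it. It also pulls the lines with the most gaps towards the population mean. Sparse, unmapped markers are especially exposed, because imputation tends to gain most over averages under heavy missingness, just where R² looks worst.

The quickest test is to ask us for a run of the new pipeline with the threshold switched off, then repeat your cross-validation on the same folds. If you kept the old file, you can test this yourself by copying its imputed values into just the cells that are now averages. A return to about 0.44 confirms the cause.

If that does not restore it, check how the new format is being read. Compare the two matrices as loaded into your model, looking only at calls that were observed in the raw data. These should agree almost exactly. Then look for dosages rounded to whole numbers, hard calls read in place of dosages, or missing codes treated as zero. Any of these needs only a corrected import. A consistent allele flip across all lines is harmless when you retrain the model.

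For your next analysis, I would keep unrounded imputed dosages with no R² cutoff, removing only markers with more than about 80% missing calls or minor allele frequency below 0.01 to 0.05. To work directly from the raw calls, use A.mat in rrBLUP with impute.method="EM" and genotypes coded as -1, 0 and 1. It was designed for sparse sequencing data and needs no map. Random forest imputation is a good, slower alternative. Aligning the reads to a pearl millet reference would also let you try Beagle. Gains vary by population and trait, and the highest R² need not give the best predictions, so choose by yield prediction against an average-filled baseline on identical, repeated folds.

Until the comparison is done, use the previous genotypes for selection decisions.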